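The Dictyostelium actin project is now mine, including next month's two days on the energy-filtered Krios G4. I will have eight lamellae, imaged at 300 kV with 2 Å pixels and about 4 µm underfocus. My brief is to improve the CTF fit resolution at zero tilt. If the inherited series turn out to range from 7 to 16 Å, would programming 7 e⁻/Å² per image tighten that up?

Every one of these images comes from electrons passing through a slab of cytoplasm, and the thinner the slab, the further the fit extends. Using 7 e⁻/Å² would buy me a higher confidence score at roughly the same fit resolution.

My first job is therefore to patch-track and reconstruct the inherited series, then read off local thickness in IMOD. Setting that against fit resolution, at comparable dose and defocus, will show how thin to aim. I'll spend both days on the thinnest suitable regions, at 3° increments and about 3.2 e⁻/Å² per image.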